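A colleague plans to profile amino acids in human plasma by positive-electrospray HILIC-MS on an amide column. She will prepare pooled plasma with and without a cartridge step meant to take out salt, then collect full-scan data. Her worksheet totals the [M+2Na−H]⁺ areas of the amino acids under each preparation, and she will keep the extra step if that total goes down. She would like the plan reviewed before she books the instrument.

This rule could reject a working preparation. Cation-exchange cleanup cuts the sodium cluster peak more than tenfold, but most amino acids eluting after sodium give larger [M+2Na−H]⁺ areas afterwards, probably because relief from suppression outweighs the reduced sodium supply. Her total therefore cannot measure desalting.

She should use a cation-exchange cartridge and read sodium removal from the sodium formate band at m/z 226.95. She should then compare each target's absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately between preparations, and keep the step when her targets gain, including those whose adducts grow.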